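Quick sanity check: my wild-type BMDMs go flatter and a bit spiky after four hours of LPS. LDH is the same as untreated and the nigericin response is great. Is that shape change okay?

Yes, that's normal. BMDMs spread, flatten and put out spiky projections within a few hours of LPS, because TLR4 signalling remodels actin and increases adhesion. With LDH at the untreated level and a strong nigericin response, you have healthy, well-primed cells and no reason to change the dose or timing.

The shape is actually a handy check that priming has worked before you add nigericin. How dramatic it looks varies with density and the marrow prep, and a few vacuoles are common too. Pyroptosis looks quite different, with cells rounding up and swelling into clear balloons with a prominent nucleus, typically within 30 to 60 minutes of nigericin.

Take a quick phase-contrast photo of untreated and primed wells next time, so you have a reference when you change LPS lot, serum or M-CSF. Otherwise, carry on as you are.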